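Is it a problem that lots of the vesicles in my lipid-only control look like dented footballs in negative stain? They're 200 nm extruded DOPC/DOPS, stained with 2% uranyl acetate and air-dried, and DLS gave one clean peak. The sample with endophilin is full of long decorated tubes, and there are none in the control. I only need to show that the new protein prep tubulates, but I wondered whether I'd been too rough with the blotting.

No, that's normal, and your blotting is unlikely to be the cause. Vesicles of that size are water-filled shells that collapse as they dry in stain, and uranyl acetate pools in the dents. Your single DLS peak is consistent with their being fine in solution.

Long decorated tubes with endophilin, and none in the same liposomes without it, show that the new prep tubulates. Take several fields from different grid squares at matching magnification for both samples, add a close-up of the coat, and go ahead and use the protein.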